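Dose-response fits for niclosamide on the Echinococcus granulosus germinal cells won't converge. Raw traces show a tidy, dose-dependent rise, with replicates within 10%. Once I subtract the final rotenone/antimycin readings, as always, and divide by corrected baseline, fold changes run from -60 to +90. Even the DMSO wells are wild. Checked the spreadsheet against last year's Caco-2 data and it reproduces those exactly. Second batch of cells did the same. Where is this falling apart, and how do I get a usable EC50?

Almost certainly, your rotenone/antimycin readings are close to baseline, so you're dividing by nearly zero. That explains the sign flips and wild DMSO wells. Intact germinal cells of the related E. multilocularis can be insensitive to these inhibitors while still responding to uncouplers, so what remains can't be assumed non-mitochondrial. The cause is unknown and your species may differ, so compare baseline and final OCR in the DMSO wells. Caco-2 cells have a large inhibitor-sensitive rate, so the same spreadsheet works.

Skip the subtraction. Calculate (OCR after - OCR before) / OCR before for each well, or use the absolute rise, correct for DMSO, and fit a four-parameter logistic, excluding high doses where OCR falls again. A constant floor doesn't affect the EC50, so your existing runs should be usable.

The inhibitors could also be inactive, so test the same aliquots on Caco-2 and titrate fresh ones on germinal cells. If only Caco-2 responds, omit that injection in future. Check depolarisation with TMRE, alongside FCCP and DMSO, before attributing the rise to uncoupling.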